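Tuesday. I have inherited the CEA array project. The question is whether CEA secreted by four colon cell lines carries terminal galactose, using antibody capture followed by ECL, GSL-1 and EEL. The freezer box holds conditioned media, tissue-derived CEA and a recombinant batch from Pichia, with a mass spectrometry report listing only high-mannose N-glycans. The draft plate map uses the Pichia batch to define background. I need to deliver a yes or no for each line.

That report tells me which glycans were found, but I need to know what binds. These three lectins can recognize high-mannose yeast protein, and ECL and GSL-1 can read higher on it than on galactosylated material. I could set the bar above every real positive. The evidence is thin, labs differ and the cause is unsettled, so I will test this batch against buffer-only spots myself.

My negatives will be digested cell-line CEA: β1-4-galactosidase for ECL, α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, and PNGase F for EEL, provided its ligands are N-linked. I need mock digests, independent proof of removal and an antibody probe confirming equal capture. I will compare dilutions where signal is still climbing.

Each cutoff will be the digested replicates' mean plus three standard deviations, unless those wells sit well above buffer, in which case I investigate first. Positives must clear it and drop on digestion.

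I will also run microvirin on everything. Wherever it binds, the galactose lectins are ambiguous. I write "galactosylated" only with galactosidase or mass spectrometry support.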